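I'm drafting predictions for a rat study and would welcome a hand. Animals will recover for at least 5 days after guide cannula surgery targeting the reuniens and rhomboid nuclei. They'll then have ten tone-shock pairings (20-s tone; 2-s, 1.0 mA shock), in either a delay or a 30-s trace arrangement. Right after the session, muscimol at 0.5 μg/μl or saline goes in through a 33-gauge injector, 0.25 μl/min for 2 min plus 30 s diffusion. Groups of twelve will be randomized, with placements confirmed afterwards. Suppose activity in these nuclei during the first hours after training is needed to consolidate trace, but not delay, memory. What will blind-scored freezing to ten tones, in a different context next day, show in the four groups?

Muscimol activates GABA-A receptors, and your 0.25 μg in 0.5 μl should suppress local activity within minutes and for several hours. Given after training, it spares acquisition, covers the proposed consolidation window and should wear off before testing. Handling and infusion could themselves disturb a fresh memory, but this slow, small infusion is mild beside ten shocks, and the saline groups share it, so it cannot explain a drug difference.

Expect substantial tone freezing in the trace-saline group and clearly less in the trace-muscimol group. Both delay groups should freeze strongly and similarly, probably somewhat more than trace-saline rats. The key statistical result will be a drug-by-conditioning interaction.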